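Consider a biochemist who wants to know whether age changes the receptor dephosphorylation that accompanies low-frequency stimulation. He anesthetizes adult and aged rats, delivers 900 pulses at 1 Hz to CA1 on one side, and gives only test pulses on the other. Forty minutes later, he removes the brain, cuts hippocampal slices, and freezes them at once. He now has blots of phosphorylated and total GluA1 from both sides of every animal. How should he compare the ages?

Old rats, slices and a 1 Hz train should make you ask how long the tissue had been cut when it was stimulated. If you induce LTD in a slice, its size depends on that interval, and aged slices take longer to reach their maximum. For that experiment you would wait roughly 5–7 hours and establish a plateau in both groups before comparing capacity.

Now look at his order of events. The train was delivered to the intact brain, and the slices were only a way of collecting tissue. Recovery after cutting cannot have influenced an induction that had already happened. Incubating those slices for hours would merely let the phosphorylation change, so immediate freezing was right.

The standard analysis applies. Divide the phosphorylated signal by total GluA1 in each sample. Next, divide the stimulated side by the control side to obtain one ratio per rat. Compare the logarithms of those ratios between ages, and report the difference with its confidence interval as an age effect under anesthesia.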